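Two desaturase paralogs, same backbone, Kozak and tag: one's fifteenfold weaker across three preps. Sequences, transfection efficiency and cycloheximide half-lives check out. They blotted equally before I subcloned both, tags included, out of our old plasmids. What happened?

Most likely, the new backbone limits the weak paralog. A shared vector can affect related ORFs very unequally, possibly because its 5′ UTR interacts with each coding sequence. Equal half-lives argue against protein turnover, and the old plasmids show that both tagged ORFs can express.

Blot all four constructs side by side. If the gap follows the backbone, go back to the old one, or try restoring its sequence between promoter and start codon.

If you need the mechanism, run qPCR and UTR-to-UTR RT-PCR, using DNase-treated RNA and no-RT controls.

- A shorter product suggests cryptic splicing between ORF and vector. Sequence the junction and silently mutate the splice site.
- Scarce but full-length RNA suggests you left behind a leader, intron or WPRE that this ORF needs. Compare the maps and restore it.
- Normal RNA points to translation, so check the new leader for an upstream ATG or hairpin.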